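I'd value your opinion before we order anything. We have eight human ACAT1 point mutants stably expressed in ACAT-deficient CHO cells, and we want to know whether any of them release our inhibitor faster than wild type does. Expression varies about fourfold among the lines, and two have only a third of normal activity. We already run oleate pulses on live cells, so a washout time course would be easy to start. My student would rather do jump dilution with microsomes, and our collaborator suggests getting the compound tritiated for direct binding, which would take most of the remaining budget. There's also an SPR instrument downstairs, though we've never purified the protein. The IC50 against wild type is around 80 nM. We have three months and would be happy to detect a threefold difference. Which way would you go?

I'd go with your student's jump dilution. Each mutant is normalized to its own vehicle control, which handles the expression and activity differences. Live-cell recovery also reflects drug retention and cholesterol accumulated during the block, so it could misrank them. That cholesterol builds up within minutes and can push oleate labeling above vehicle after washout, mimicking faster release.

Spend the first two weeks on wild type, because an 80 nM inhibitor may dissociate too quickly to resolve.

- Measure microsomal IC50s, including at the preincubation protein concentration, since membranes soak up lipophilic compounds.
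- Preincubate for 30 minutes at ten times each line's IC50, then dilute 100-fold into labeled oleoyl-CoA, BSA and saturating cholesterol.
- Sample from 30 seconds to 20 minutes, staying within the vehicle's linear range, and fit the progress curves.
- Include controls with inhibitor maintained at the high concentration and added only at the final concentration.

Three independent preparations should resolve a threefold difference if the wild-type half-life is several minutes or longer. Check the signal from your weakest line early.

If recovery is immediate, try a lower temperature. Failing that, report IC50 shifts without calling them off-rates. I'd pay for tritiation only if off-rates remain essential and an unlabeled LC-MS binding pilot shows specific binding above ACAT-deficient microsomes. Skip SPR, since purification alone could take your three months, and save the live-cell washout for following up interesting mutants. For that, replace the oleate pulse with an assay of CHAPS lysates in mixed micelles with excess cholesterol, first checking with unwashed cells that inhibition survives the preparation.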